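A protein chemist would assume that a cysteine-reactive dye ends up on cysteine. But I read that when the cysteine is tied up in a disulfide, long incubation puts the dye on amines instead. The wrongly labelled protein still glows and responds in binding assays, so nothing looks amiss.

My other reading concerned enzymes that make rings containing an oxygen–oxygen bond. The extra iron routinely added to their assays can replace the true product with an isomer, probably by breaking that bond. The mass is unchanged, and the enzyme may be credited with the wrong reaction.

In both, routine conditions do additional chemistry, and its product passes the usual test.

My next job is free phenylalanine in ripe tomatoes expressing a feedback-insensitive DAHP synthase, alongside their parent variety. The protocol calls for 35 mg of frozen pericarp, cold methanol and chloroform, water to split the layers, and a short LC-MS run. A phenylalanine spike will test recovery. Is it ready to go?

I would be applying a standard workup to material that may hold unusual amounts of a delicate intermediate. If that intermediate reacts, its product gets counted as though it had always been there.

Arogenate corresponds to the fragile ring, and unbuffered water to the iron. Mild acidity turns arogenate into phenylalanine, which can inflate readings severalfold in deregulated Arabidopsis. I can only suspect this in tomato, but it would flatter the engineered fruit. Good spike recovery would reassure me as falsely as the glowing protein. Worse, my artefact would be real phenylalanine, indistinguishable afterwards.

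So it is not ready. I will process paired aliquots, one with water and one with cold 1% 2-amino-2-methyl-1-propanol at pH 10, using 135 µL plus 75 µL of chloroform per 175 µL of extract. After freeze-drying, the buffered aliquot goes into 80% methanol with 1 mM NaOH. Both need zwitterionic HILIC, because arogenate yields phenylalanine ions in the instrument too. If water gives more phenylalanine and less arogenate, conversion is occurring, and I will report the alkaline values.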